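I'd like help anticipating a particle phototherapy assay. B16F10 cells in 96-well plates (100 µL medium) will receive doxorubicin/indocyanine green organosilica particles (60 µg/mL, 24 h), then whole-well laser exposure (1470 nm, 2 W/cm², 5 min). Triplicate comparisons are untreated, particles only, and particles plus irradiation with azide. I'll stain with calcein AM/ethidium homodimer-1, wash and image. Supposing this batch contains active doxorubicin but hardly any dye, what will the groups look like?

With hardly any dye, I might expect irradiation to add nothing, but I need to check what else absorbs the light. Indocyanine green absorbs near 800 nm, whereas 1470 nm lies on a strong water band, with an absorption coefficient of roughly 30 per cm. In a 0.32 cm² well, 100 µL is about 3 mm deep, so the medium absorbs essentially the whole beam.

That is about 0.64 W, or 190 J over five minutes. The medium needs only about 0.42 J per degree, so it initially warms at roughly 1.5°C per second. Reaching 60°C from 37°C takes about 10 J. The plastic and evaporation will draw off heat, but they would have to remove around 90% of the input with only a small temperature rise to spare the cells, which is implausible. I expect lethal temperatures within about a minute, with substantial evaporation. Azide quenches singlet oxygen and cannot prevent this.

For doxorubicin, a loading of a few percent would give roughly 2–5 µM if fully released. That could inhibit growth and kill some cells over 24 hours, although the extent depends on release. Its red fluorescence could also be confused with ethidium, and washing will remove detached dead cells, so I would judge mainly by the number of green cells remaining.

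I therefore expect untreated wells to be dense and green, and particle-only wells to have fewer green cells with some red ones. Irradiated wells should be almost entirely dead, with or without azide, appearing red or bare after washing. That would look like powerful phototherapy but would be water heating. I would add a laser-only group and measure the temperature in a medium-only well. To test the dye, I would switch to about 808 nm, where this batch should look much like particles alone, and include an azide-only control.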